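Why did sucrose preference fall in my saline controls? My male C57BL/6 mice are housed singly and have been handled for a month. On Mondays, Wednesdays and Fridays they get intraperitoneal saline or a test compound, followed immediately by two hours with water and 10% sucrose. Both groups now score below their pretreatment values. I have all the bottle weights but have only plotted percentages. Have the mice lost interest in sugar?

Scores like these can arise because an unfamiliar injection, even saline, raises water drinking in well-handled mice while sucrose drinking barely changes. That lowers 100 × sucrose / (sucrose + water), so plot both drip-corrected volumes.

If water rose, inject saline before sessions on consecutive days until dosing, allowing about two weeks. Alternate-day injections can leave the response intact. Judge readiness by water on injected days: three straight sessions with water and preference in their uninjected ranges is a reasonable, unvalidated target. Then retest against that baseline, keeping saline controls.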